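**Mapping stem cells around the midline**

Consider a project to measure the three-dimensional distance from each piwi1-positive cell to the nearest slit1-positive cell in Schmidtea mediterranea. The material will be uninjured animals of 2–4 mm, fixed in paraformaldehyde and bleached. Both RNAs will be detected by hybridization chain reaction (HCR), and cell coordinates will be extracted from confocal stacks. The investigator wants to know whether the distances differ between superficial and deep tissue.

The conventional preparation uses proteinase K and 37°C probe washes, and it sacrifices signal at both steps. Whenever a faint slit1 cell is missed, its neighbors are matched to a more distant one. Uneven detection can thus create an apparent difference between layers. Clearing with Scale S4 makes matters far worse, since that medium eliminates HCR fluorescence in these animals.

The following procedure avoids these losses.

1. Kill the worms in N-acetylcysteine, fix in paraformaldehyde, reduce with dithiothreitol and store in methanol. Rehydrate, then bleach in formamide/peroxide.
2. Treat with the depigmentation solution DEEP-Clear S1 for 30 minutes at 37°C, using no protease. In small, bleached S. mediterranea, this markedly improves the brightness and uniformity of both transcripts at depth. Wash in SSCT (5× saline-sodium citrate, 0.1% Triton X-100).
3. At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours.
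4. Remove excess probe with four 30-minute washes in HCR wash buffer at about 23°C. The lower temperature raises the signal approximately threefold.
5. Rinse in SSCT and equilibrate in amplification buffer. Amplify overnight at room temperature with each fluorescent hairpin at 60 nM.
6. Wash in SSCT for more than an hour. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine, and wash again.
7. Mount in 80% glycerol or Fluoromount-G. For lengthy tiled acquisitions, hard-setting ProLong Glass is suitable, though slightly dimmer.

Whether S1 works by letting reagents in or partly by making the tissue more transparent remains an open question, but the procedure is the same either way. Acquire the stacks at fixed settings, and judge the interior from individual planes, since a maximum projection can conceal weak labeling. Then segment both cell populations in three dimensions and compare the nearest-neighbor distances by depth.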